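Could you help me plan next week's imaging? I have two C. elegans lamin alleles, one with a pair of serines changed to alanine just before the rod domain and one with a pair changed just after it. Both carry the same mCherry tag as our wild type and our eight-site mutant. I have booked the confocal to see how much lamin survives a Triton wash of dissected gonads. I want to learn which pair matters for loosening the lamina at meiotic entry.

Give half your session to gonads that never see detergent. Either allele may retain enough phosphorylation to wash out normally while failing to shift lamin from rim to interior, so Triton alone could wrongly clear both.

1. Prepare all four strains with and without extraction.
2. In unextracted gonads, take single equatorial planes through mitotic nuclei and crescent-shaped transition-zone nuclei. Expose so that the interior exceeds background, and avoid projections, which mix the compartments.
3. From mean intensities, calculate Q = (rim − background)/(interior − background) per nucleus.
4. For each gonad, calculate D = mean transition-zone Q/mean mitotic Q. Expect wild type below 1. Compare D between strains, choosing the number of gonads from pilot variance.
5. Extract the other samples for five minutes in PBS with 0.5% Triton X-100, then fix for ten in 2% formaldehyde. Score meiotic rim signal as a percentage of mitotic signal, checking that the eight-site strain resists.

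If D moves toward 1, that pair contributes even when extraction looks normal. Added resistance indicates strong impairment. If neither readout changes, combine the pairs before excluding a role.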